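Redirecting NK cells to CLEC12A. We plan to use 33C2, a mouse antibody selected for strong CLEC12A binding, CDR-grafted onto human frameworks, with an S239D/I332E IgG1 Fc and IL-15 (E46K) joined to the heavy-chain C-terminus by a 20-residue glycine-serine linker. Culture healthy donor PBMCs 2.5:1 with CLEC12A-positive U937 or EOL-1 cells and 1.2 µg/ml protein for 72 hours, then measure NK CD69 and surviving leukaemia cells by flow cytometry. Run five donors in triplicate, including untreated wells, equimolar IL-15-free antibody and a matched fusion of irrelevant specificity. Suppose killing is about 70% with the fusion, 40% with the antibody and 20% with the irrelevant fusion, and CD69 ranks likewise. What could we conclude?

Could grafting or attaching IL-15 have spoiled CLEC12A binding? Grafting can lower affinity, but the IL-15 sits on a flexible linker far from the binding sites. More decisively, a fusion that no longer bound would behave like the irrelevant one, which shares its Fc and cytokine, and 70% against 20% killing shows otherwise. The gain over the antibody's 40% is attributable to IL-15, and the CD69 ranking fits NK cells as the effectors. Provided the pattern holds across donors relative to untreated wells, we could conclude that the fusion activates NK cells and directs killing of these CLEC12A-positive lines, with both targeting and IL-15 contributing.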